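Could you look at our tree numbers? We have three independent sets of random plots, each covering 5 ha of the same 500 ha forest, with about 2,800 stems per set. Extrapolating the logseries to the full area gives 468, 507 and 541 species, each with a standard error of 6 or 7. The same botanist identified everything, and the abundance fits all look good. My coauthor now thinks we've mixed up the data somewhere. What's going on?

I doubt you've mixed anything up. The standard errors are almost certainly too small, and I can reproduce them. Your numbers imply about 280,000 stems in the forest and Fisher's alpha values near 55, 60 and 65. Fisher's variance for a species count levels off near 0.69 times alpha, giving a standard error of 6 or 7. Your software seems to use this for the whole forest, ignoring that each set covers only 1% of it.

Recompute it as Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x). Here s is observed richness, U is projected minus observed richness, x = n/(n + α) for n sampled stems, and X is the same ratio for the whole forest. The first term is chance variation in unseen species, and the second is fitting error. Your middle set gets a standard error of about 27, or a 95% margin of about 52, so your spread is plausible. Trees also clump by habitat and dispersal, which could readily widen that to the standard deviation of 37 you see between sets. Good abundance fits wouldn't reveal either problem.

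To settle it with your coauthor, reshuffle whole plots into three sets a thousand times and repeat the calculation. If a range of 73 species is common, there's nothing to explain. If it's rare, check for duplicated plots, different diameter cutoffs and inconsistent morphospecies codes. Your sets should each hold roughly 217, 232 and 245 observed species, which is a quick check on the inputs too.

For the paper, pool all 15 ha, refit and recompute the standard error, which should be near 20. The formula ignores clumping, so also jackknife by dropping one plot at a time and repeating everything, including the estimate of total stems, and report the larger error. Drop spatial blocks instead if neighbouring plots resemble each other. As a fallback, your three estimates average 505 with a standard error of 21, giving a 95% interval of about 415 to 595 on two degrees of freedom.

None of these intervals covers the assumption that the logseries holds across the whole forest, and the pooled estimate may shift if clumping has biased the smaller sets. I'd call the result roughly 500 species pending the refit, and give observed richness and plot-based Chao2 alongside as lower bounds.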